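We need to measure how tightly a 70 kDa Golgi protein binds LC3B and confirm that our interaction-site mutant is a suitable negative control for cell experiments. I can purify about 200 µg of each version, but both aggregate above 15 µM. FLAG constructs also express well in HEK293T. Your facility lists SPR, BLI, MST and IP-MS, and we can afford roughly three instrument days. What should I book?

Book two days of SPR and one of IP-MS. Immobilise the Golgi protein and flow LC3B over it, because LC3 interactions often have micromolar affinities and LC3B stays soluble at the concentrations needed.

1. On day one, capture lightly biotinylated wild type and mutant on separate streptavidin channels at about 1,000 to 2,000 RU, keeping a blank reference. Each surface needs only a few micrograms. Try HEPES-buffered saline with 0.05% Tween-20 at 25 °C.
2. On day two, run replicate twofold dilutions of LC3B from 100 µM to about 50 nM and fit the steady-state responses. Bring 2 to 3 mg in running buffer, with any GST removed because its dimerisation inflates apparent affinity.
3. On day three, run FLAG IPs of wild type, mutant and empty vector, prepared beforehand in triplicate at matched expression. A good control loses LC3B binding on SPR but keeps its unrelated partners here. Blot for LC3B too, since MS can miss it.

BLI in the same orientation is a reasonable substitute, though less sensitive for something as small as LC3B. If immobilisation inactivates your protein, use MST with about 20 nM labelled Golgi protein and titrate LC3B.

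Before the cell experiments, check by immunofluorescence that the mutant still reaches the Golgi. Also co-IP both versions with all six GFP-tagged LC3/GABARAP paralogs, since a mutant can lose LC3B yet function through the others. If yours is a double-alanine LIR mutant in a disordered region, test a short deletion of the core and C-terminal flank alongside as a fallback.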